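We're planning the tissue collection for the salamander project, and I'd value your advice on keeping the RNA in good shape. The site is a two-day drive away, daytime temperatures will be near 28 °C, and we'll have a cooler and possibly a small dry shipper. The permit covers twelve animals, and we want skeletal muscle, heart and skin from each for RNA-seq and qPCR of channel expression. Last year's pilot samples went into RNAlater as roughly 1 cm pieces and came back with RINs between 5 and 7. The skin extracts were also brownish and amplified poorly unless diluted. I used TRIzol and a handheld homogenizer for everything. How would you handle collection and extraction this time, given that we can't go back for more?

I'd take the dry shipper and split every tissue between snap freezing and RNAlater. Last year's pieces were probably too thick for quick penetration, and the brown inhibitor is most likely melanin, which follows RNA through TRIzol.

1. Charge the shipper fully, confirm that its hold time covers the trip with several days spare, and prelabel cryovials.
2. Process one animal at a time, in a fixed tissue order, aiming to finish within ten minutes. Blot blood from the heart, sample consistent sites and change tools after skin.
3. Freeze one portion immediately. Slice the other to 2 to 3 mm in ten volumes of RNAlater and keep it on wet ice, allowing an overnight soak before any freezing. Without the shipper, do this for both portions.
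4. Pulverize frozen tissue or bead-mill 20 to 30 mg in 1 mL TRIzol, since handheld homogenizers struggle with skin and muscle. Spin out debris before adding chloroform, then column-purify the aqueous phase with DNase treatment.
5. Pass skin RNA through a melanin-removing column, such as Zymo's OneStep PCR Inhibitor Removal. Tenfold cDNA dilutions should then run about 3.3 cycles apart.

Rehearse on spare tissue before leaving, and test the cleanup on last year's extracts. Extract only one portion at first. If RINs remain below 7, use rRNA depletion validated for amphibians across all samples, with short qPCR amplicons.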